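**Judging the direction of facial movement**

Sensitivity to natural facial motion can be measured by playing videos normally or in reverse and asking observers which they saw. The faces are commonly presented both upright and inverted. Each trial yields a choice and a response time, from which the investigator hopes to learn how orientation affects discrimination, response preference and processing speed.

A quick analysis of randomly mixed trials may credit face processing with differences that the trial sequence produced. Upright faces look normal, which apparently invites the answer "forward", and switching orientation seems to delay inverted judgments especially.

The remedy is to block orientation, changing it only at a break and giving half the observers each order. Randomize equally frequent playback directions within blocks. Match clips across orientations, record blinks because they reveal direction, and collect responses after playback.

Let H and F be an observer's "forward" rates for forward and reversed clips, and let z be the inverse cumulative normal. For each orientation, calculate sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2. Compare these and log response times across orientations and block orders. Test each criterion against zero too, as negative values indicate a "forward" bias.

Expect an upright advantage of roughly half a d′ unit under either design, but little criterion or speed difference with blocks. Support for this contrast is still thin, so verify it by randomly assigning observers to equally long versions of both designs.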